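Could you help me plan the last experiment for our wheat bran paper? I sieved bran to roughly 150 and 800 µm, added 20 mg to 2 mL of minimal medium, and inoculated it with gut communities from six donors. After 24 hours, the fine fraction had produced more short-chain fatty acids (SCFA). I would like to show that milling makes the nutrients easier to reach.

Test particles that feed nothing before claiming that. Inert beads can modestly raise SCFA, finer ones more, even after 24 hours in 5% glucose.

Culture the same communities with washed 150 and 800 µm glass beads at 0, 20, 100 and 500 mg per tube. Give all these tubes 5% glucose, because starvation would hide the effect. Compare the fine-minus-coarse differences for beads and bran within donors, at similar surface area. A bead difference suggests that nutrient access is an incomplete explanation. Results vary between labs, so measure it in your own cultures.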